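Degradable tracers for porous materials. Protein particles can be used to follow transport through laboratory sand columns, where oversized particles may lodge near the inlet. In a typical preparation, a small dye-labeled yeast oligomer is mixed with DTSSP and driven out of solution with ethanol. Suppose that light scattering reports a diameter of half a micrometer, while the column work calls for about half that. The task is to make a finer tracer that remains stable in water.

The order of operations is the first thing to change. Increasing DTSSP in the starting mixture tends to promote growth instead of halting it, perhaps by linking proteins as ethanol packs them together. For minimum size, precipitate the protein alone with four volumes of ethanol, centrifuge, and redisperse by sonication in amine-free aqueous buffer. Stabilize this suspension with 5 mM DTSSP for one hour in the cold, then quench and wash. Because the trend is not established for proteins generally, verify it by measuring size and protein yield with both orders of addition.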